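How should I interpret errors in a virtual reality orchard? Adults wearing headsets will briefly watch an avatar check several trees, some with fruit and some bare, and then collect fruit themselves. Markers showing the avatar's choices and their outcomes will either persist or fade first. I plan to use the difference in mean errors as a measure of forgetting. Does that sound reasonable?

That could label people forgetful who remembered every tree. In timed grid searches with one-second demonstrations, fixed rewards and a second task, about one adult in seven habitually copies a hidden demonstration, failures included. Your orchard may do likewise.

Flag anyone who repeats all the avatar's choices on at least half the trials featuring a bare tree, and compare proportions across conditions. Don't infer forgetting from means alone. Copying might reflect a changed aim or strained memory, so keep copiers in your total and, if they are common in either condition, report them separately too.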